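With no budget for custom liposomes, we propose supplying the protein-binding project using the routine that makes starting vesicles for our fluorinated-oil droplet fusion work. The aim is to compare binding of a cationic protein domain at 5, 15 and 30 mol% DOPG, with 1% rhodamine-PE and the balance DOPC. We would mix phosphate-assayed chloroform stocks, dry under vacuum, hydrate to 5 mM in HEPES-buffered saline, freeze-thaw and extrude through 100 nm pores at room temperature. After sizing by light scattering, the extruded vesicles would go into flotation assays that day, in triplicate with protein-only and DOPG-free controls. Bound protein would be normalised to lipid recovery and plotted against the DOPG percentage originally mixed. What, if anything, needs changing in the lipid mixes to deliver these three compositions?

The horizontal axis will show the DOPG that was mixed, while the protein responds to the DOPG on the outer surface of the finished vesicles. The question is whether any step would pull those apart enough to distort a comparison of 5, 15 and 30 mol%.

Stock concentration is the first candidate, and the phosphate assays deal with it, since each of these lipids carries one phosphorus. Selective loss during hydration or extrusion would require the lipids to separate into different populations. DOPC and DOPG have identical chains, mix well and melt near minus 20 °C, so both are fluid at room temperature. The stated buffer has no divalent ions to cluster DOPG, and freeze-thawing helps even out hydration. Material left in the extruder should therefore be whole bilayer, lowering yield without shifting the ratio. At 5 mM, there is also far more lipid than a filter could selectively adsorb.

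The routine's origin in droplet work might raise concern, because contact with oil and surfactant could alter a membrane. However, only the preparation of the starting vesicles is being borrowed. These go straight from extrusion and sizing into flotation, so any changes during droplet fusion do not apply.

Rhodamine-PE, in its usual headgroup-labelled form, adds about 1 mol% of negative charge. That is the same across the series and leaves the spacing between compositions intact, with the DOPG-free vesicles providing the baseline. Curvature at roughly 100 nm is too gentle for leaflet sorting to blur twofold and threefold steps in DOPG, and same-day use leaves little time for degradation.

Flotation itself registers protein that rises with lipid. Protein reaching the top unaided will appear in the protein-only control, and unequal vesicle recovery is handled by the normalisation. Hidden inner bilayers could reduce binding per lipid, but charged lipid, freeze-thawing and 100 nm extrusion all favour single bilayers, so any remaining difference should be small beside a sixfold range of DOPG. Light scattering will reveal any substantial size mismatch.

I expect the mixed percentages to represent these vesicles well, and nothing needs changing. Prepare DOPC, DOPG and rhodamine-PE at molar ratios of 94:5:1, 84:15:1 and 69:30:1, and proceed as proposed.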